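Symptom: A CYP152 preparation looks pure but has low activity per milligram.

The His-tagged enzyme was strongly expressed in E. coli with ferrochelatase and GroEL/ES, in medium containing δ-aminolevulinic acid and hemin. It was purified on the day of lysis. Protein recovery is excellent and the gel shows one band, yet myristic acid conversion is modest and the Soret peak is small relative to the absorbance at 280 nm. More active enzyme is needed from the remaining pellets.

Likely cause: Around half the protein may have no heme. Culture supplements do not guarantee loading, and the His tag retrieves apoprotein too.

Remedy: Supply heme to the next lysate before purifying it.

1. Clarify the lysate, add polyethylenimine to 0.1% (v/v), and centrifuge again.
2. Assay total protein. Add hemin according to the formula mg hemin = 0.02 × protein (mg/mL) × volume (mL). Thus, 25 mL at 24 mg/mL takes 12 mg.
3. Leave for 16 hours. Cold, darkness and gentle mixing are sensible precautions.
4. Remove the precipitate, then run Ni-NTA and desalt, which also removes free hemin.

Verification: Determine the molar ratio of heme to enzyme by pyridine hemochromagen and Bradford assays. It should level off around 0.75, with roughly 1.5 times the usual holoenzyme yield. Do not chase the remainder with a second incubation. Since stray hemin can inflate the ratio, check turnover per heme and the shift toward 390 nm with fatty acid. Few enzymes have been treated this way, so keep an untreated portion as a control.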